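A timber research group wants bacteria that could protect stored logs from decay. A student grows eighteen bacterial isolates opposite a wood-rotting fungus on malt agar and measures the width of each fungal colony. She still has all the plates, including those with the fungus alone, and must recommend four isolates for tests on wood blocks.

Colony width records past growth, whether or not the fungus remains alive.

Question 1: How can she detect killing?

She should replate equal, bacteria-free fungal plugs from every dish and calculate 100 × treated regrowth/control regrowth. Zero suggests death.

Question 2: What is her design missing?

It needs a second fungal strain, because susceptibility to killing varies, and a non-antagonistic bacterium, because harmless company also slows growth.

Question 3: Which isolates should advance?

She should weigh both regrowth and inhibition, advancing killers and strong suppressors. Only the blocks can show which protect wood.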